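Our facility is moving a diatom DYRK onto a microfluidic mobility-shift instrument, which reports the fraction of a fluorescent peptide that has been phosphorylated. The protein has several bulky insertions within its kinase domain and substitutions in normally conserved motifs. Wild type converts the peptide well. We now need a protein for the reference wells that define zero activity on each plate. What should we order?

Most people would order just the β3 lysine-to-alanine mutant. In a divergent DYRK it can remain about half active, even when dominant negative in cells, so your zero could erase half the real signal. Support for this is sparse, so check on your peptide.

Order it together with catalytic-aspartate, activation-loop tyrosine-to-phenylalanine and atypical loop-residue mutants. Measure initial conversion rates at matched concentrations, including a mock purification. Score each as 100 × (mutant rate − mock rate) / (wild-type rate − mock rate), and fill the reference wells with a soluble, stable variant scoring near zero.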